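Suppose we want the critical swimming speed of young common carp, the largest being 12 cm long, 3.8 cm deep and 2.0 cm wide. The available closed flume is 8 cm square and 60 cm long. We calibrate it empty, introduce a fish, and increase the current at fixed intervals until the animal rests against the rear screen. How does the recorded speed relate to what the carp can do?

Use an 18 cm square section, keeping blockage near 2%. A fish of area A = π × depth × width / 4 blocks a fraction b = A/s² of a square of side s. Continuity raises mean passing speed to U/(1 − b), but you record only the inlet speed U. Local peaks and restrained strokes probably hasten fatigue further, despite tail clearance. At your 9%, readings could be nearly a quarter low, and standard correction recovers only a fifth of that. Therefore fix b first: s = √(A/b) = √(6/0.02), rounded up. The fallback, under 5%, is unproven, so check it against 2%.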